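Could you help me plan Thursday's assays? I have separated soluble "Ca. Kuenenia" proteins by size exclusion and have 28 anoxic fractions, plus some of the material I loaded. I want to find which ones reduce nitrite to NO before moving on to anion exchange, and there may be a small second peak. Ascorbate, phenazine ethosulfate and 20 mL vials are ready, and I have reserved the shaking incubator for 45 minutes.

Change that reservation to four hours and turn the shaking off. Your roomy vials will help, probably by letting inhibitory NO leave the liquid. Agitation sounds as though it should help too, but it can reduce this activity, and together with a short incubation it could conceal your second peak. In such a shallow, slow reaction, diffusion should remove NO well enough.

**Prepare the reactions.** Under anoxic conditions, put 50 µL of each fraction in a vial. Bring it to 0.3 mL with final concentrations of 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and, added last, 0.5 mM nitrite. Seal at once. Do not chase weak signals with lower pH or ascorbate above 2 mM, since both invite abiotic reduction.

**Include controls.** Assay the column load at 20–40 µg protein per mL, and leave out protein, donor and mediator in turn. Each omission should all but eliminate consumption.

**Let everything stand.** Hold the vials at 30 °C in the dark, and measure nitrite in parallel vials at zero, one, two and four hours. Dilute and repeat any fraction whose time course bends. The case against shaking rests on little evidence and has no confirmed explanation. You can check it on spare load, using still and shaken replicates with matching blanks, but keep the fractions still unless shaking wins.

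**Work out recovery.** Blank-corrected consumption in µM/s divided by assay protein in mg/mL gives nkat/mg. Multiply by each fraction's total protein, sum, and compare with the load. Expect to recover about two-thirds at best now, and under a third from anion exchange.

**Verify the peaks.** Use ¹⁵N-nitrite, helium and GC-MS. Including dissolved gases estimated by Henry's law, NO + 2 × N₂O + 2 × N₂ should account for the moles of nitrite consumed, with negligible ammonium. Treat co-eluting proteins as candidates, because artificial donors cannot establish their role in the cell.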